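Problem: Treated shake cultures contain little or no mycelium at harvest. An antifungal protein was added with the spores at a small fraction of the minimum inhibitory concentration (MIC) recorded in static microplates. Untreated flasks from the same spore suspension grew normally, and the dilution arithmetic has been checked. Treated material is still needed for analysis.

The usual remedy is to add flasks, which fails if the dose permits no growth. With strong shaking, roughly MIC/60 can stop growth and MIC/130 can cost about 95% of the biomass, despite richer medium and heavier inoculation. This shift is not established for all proteins or fungi, so measure yours. Under your final flask conditions, test twofold dilutions from MIC/16 to MIC/1,000 against an untreated control, and select a reproducibly inhibitory dose that leaves enough mycelium. If you need only the acute response, treat pregrown mycelium for one to three hours.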